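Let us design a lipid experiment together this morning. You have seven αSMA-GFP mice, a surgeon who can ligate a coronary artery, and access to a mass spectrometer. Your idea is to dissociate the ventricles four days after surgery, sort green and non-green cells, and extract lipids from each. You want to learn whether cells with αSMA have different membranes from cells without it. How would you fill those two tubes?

The usual approach is to stain the green cells, see αSMA in most of them, and label the other tube αSMA-negative. Its flaw is that nobody has looked in the other tube. Four days after infarction, most green cells from these hearts do contain αSMA, yet roughly four fifths of the cells with the protein are not green.

Keep two fractions apart in your minds. Purity is the number of double-positive cells divided by all GFP-positive cells. Capture is that same number divided by all αSMA-positive cells. Your stain measured purity, while capture was only about a fifth. You would be comparing a minority of the αSMA-positive cells with a mixture containing the rest.

By day 10, both fractions are high. Waiting costs you the early biology, but it gives you the live cells you wanted. So harvest on day 10, digest the ventricles, exclude dead cells with 7AAD, and set GFP background with uninjured fibroblasts. Sort both tubes for lipid extraction, and stain a portion of the non-green cells before you label them αSMA-negative.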